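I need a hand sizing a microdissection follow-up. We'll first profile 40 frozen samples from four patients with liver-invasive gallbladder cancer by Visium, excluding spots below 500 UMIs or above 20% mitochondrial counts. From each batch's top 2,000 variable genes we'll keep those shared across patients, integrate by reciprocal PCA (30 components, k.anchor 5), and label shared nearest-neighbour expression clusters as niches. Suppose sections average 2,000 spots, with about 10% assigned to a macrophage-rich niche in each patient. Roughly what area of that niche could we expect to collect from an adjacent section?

Your niche labels reflect RNA captured on 55 μm spots spaced 100 μm apart, assuming standard Visium. On that hexagonal grid, each spot represents about 0.0087 mm² of tissue, including the gaps that you would also collect. A 2,000-spot section therefore represents about 17 mm², of which 200 spots belong to your niche.

Could you get that cluster without a corresponding structure? Integration can force unlike spots together, and similar proportions across patients would not rule that out. However, reciprocal PCA with k.anchor 5 is conservative, and macrophages have a strong, distinctive expression programme. Correction could move borderline spots, but is unlikely to invent a macrophage-rich tenth of the tissue. Your filters also reduce clustering driven by poor RNA. If the niche were artificial, its spots would lack enrichment for C1QA, CD68 and CD163 in each patient's uncorrected counts, which is quick to check.

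The more practical concern is shape, since expression clustering ignores position. Isolated spots would be hard to relocate, whereas patches a few hundred micrometres wide should change little over a step of about 10 μm. Macrophage-rich stroma and invasive margins generally form patches or bands, so I would expect some loss at the edges without a change in the scale of the yield. The spot map and a macrophage stain will help you place the cuts.

Expect roughly 1.7 mm² of niche per adjacent section, with somewhat less collected after trimming and skipping small islands. That area is mixed tissue enriched in macrophages, and will vary with each section's size.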